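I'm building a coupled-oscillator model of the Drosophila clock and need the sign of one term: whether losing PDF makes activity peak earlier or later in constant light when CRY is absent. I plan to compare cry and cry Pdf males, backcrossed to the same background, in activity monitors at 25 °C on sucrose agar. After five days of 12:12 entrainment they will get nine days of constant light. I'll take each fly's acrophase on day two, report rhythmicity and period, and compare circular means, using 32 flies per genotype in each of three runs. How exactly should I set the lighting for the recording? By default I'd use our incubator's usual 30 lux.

I need lighting under which an earlier or later peak can be read as the sign of a model term. Constant light normally makes flies arrhythmic, but that acts mainly through CRY, so it is no reason to go dimmer here. Backcrossing handles background, and 96 flies per genotype should resolve a useful difference even if some are arrhythmic.

These flies still see, however. Rhodopsin input reaches both the PDF neurons and other parts of the clock network, so intensity can change the very coupling being measured. As I recall, cry mutants increasingly split into short- and long-period components as constant light gets brighter. If losing PDF removes one light-driven influence and leaves an opposing one, the genotype difference could shrink or reverse with intensity. I don't know that it reverses, but three runs at 30 lux could agree perfectly and never reveal it.

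I also have to ask what day two measures. My recollection is that flies lacking both CRY and PDF lose their normal evening peak under 12:12, with the evening oscillator shifted far from its usual phase. The genotypes could therefore enter constant light nearly in antiphase, where an advance and a delay are indistinguishable. Day-two acrophase would mostly reflect that inherited offset. The nine days already planned can separate it from subsequent drift.

So the risk of getting a sign specific to one intensity and starting phase is too substantial for me to use the default alone. I would entrain all flies identically, then at the last lights-on release them into continuous white LED light at either 30 or about 300 lux, with the same spectrum, measured at the tubes and with both held at 25 °C. The tenfold step is my guess at a useful range, and splitting each run leaves 48 flies per genotype per level. I would also read day two against each fly's whole phase trajectory, starting from entrainment. If the direction is unambiguous and agrees at both levels, I would fix the sign for that range. If it reverses, the term needs to depend on light.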